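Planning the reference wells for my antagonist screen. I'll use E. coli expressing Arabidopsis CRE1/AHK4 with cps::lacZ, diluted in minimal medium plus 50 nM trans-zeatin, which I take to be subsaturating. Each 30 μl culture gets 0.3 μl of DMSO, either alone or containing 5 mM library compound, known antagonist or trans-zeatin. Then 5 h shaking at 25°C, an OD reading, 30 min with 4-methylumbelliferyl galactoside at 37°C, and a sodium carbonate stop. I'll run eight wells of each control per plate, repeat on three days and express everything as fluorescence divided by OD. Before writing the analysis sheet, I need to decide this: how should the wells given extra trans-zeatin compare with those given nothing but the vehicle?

I'll start with what actually differs between these wells. Adding 0.3 μl of 5 mM stock to 30 μl gives about 50 μM trans-zeatin, a thousand times the background concentration. More occupied CRE1/AHK4 should drive more phosphorelay signalling to cps::lacZ, and so more fluorescent product.

Could the DMSO distort that comparison? At about 1% it might slightly alter growth or the envelope-sensitive Rcs pathway, but both sets receive the same amount. To erase the difference, it would have to nearly saturate or disable the reporter, which is implausible at a level E. coli tolerates well.

I also wonder whether dividing by OD really cancels differences in growth, since strong cps induction can burden cells or change their light scattering. After five hours, I'd expect that to be a modest effect on the ratio, too small to reverse the induction. Zeatin itself absorbs well below the wavelengths used for methylumbelliferone, so it adds no meaningful optical mismatch.

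The remaining question is headroom. The wells would match if 50 nM already gave a maximal response, but subsaturation is a reasonable assumption for this bacterial reporter, and these controls will show it directly.

I would therefore set up the sheet expecting higher fluorescence/OD with extra trans-zeatin than with vehicle, at or near the assay maximum. The increase will be far below a thousandfold; if 50 nM gives half-maximal output, for example, it will be about twofold. Vehicle wells are the partly stimulated reference, and the known antagonist should fall below them.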